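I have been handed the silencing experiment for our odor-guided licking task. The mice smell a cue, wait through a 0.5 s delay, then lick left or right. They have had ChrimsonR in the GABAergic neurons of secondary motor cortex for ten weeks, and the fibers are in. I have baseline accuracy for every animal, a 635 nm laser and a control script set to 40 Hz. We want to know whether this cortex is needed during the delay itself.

The response begins the moment the delay ends, so I have no slack for recovery. Cortex can stay suppressed far longer than opsin and GABA-A decay times suggest. At 40 Hz I could impair licking and blame the delay, and a taper aimed at rebound might not help.

I'll start at 10 Hz, with 2 ms pulses and 2 mW at the patch cable tip. That can silence fully, but the evidence is thin, so I need optrode recordings from awake mice with matching expression time. I'll try 5, 10, 20 and 40 Hz, about 20 times each, recording 4 s of baseline, the 0.5 s train and several seconds afterward.

For suppressed units, I'll compute 1 − (train firing rate / baseline rate) and inspect spikes between pulses, rebound and recovery time. I want the lowest rate giving near silence, with firing back very early in the response window. If none qualifies, I'll vary power and pulse width. I'll also interleave intertrial light, though unchanged choices there cannot exclude spillover.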